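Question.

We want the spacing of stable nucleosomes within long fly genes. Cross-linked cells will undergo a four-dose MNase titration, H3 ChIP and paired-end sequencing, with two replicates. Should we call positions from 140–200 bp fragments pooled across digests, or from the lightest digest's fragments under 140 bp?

Model answer. The first option admits only objects of the standard size, which is risky whenever some of the intended targets lack that size. Fragile nucleosomes are such a case: light digestion already shortens them, so their promoters appear unoccupied.

For that loss to matter, however, the targets must include particles that are readily cut internally. These targets are stable nucleosomes, which protect about 147 bp and fall within the window. The short fragments would give a sparser track weighted toward a different population.

Use the first option. Pool the 140–200 bp fragments across digests, call nucleosome centres, and measure the distances between neighbours within each gene.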